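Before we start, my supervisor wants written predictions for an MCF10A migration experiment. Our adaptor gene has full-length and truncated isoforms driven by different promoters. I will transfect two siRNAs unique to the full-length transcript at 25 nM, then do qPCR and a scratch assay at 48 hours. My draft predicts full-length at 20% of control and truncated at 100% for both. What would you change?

I would rewrite the prediction as follows: "The ratio will skew toward the truncated isoform, which may itself lie above or below control, differently for each siRNA, but probably nearer control than the target." Separate promoters do not prevent such shifts. Their cause is unsettled, the evidence is too narrow for a numerical range, and some siRNAs produce none. Your 20% may also be optimistic.

Expand to four siRNAs per isoform, tested singly, because two can share a misleading phenotype. Include a non-targeting control, a second independent control transfection, and a pool against both isoforms.

For every siRNA, measure full-length (T), truncated (S) and a common region by 2^(−ΔΔCt), across three independent transfections. A truncated shift that returns each time and exceeds control noise is real. That siRNA remains usable provided T and T/S both clearly drop. If the isoforms decline together equally, label it whole-gene knockdown.

Then set scratch closure beside T, S and T/S. Your case is best if the migration effect holds whether S rises or falls, and differs from that of silencing the truncated form.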